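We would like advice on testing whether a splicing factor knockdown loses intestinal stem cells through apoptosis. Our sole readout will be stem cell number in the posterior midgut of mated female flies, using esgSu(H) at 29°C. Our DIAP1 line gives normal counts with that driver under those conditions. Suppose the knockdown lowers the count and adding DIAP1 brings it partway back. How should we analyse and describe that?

Compare counts for the knockdown with and without DIAP1, using age-matched driver controls processed alongside to gauge the loss.

Interpretation gets harder when the readout is size or shape. DIAP1 alone makes these cells larger, and larger cells are more convoluted with or without it, so those phenotypes must be judged against DIAP1-only flies. You are only counting, however, and your line leaves the count unchanged in your conditions. The ordinary reading therefore holds. If DIAP1 reduces the loss, report that as evidence that apoptosis contributes to it.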